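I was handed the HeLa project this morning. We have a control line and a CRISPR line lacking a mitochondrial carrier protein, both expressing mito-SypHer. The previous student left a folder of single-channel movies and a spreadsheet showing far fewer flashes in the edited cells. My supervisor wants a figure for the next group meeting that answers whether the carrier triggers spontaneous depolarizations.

What would make these cells go quiet? Either they depolarize less, or they depolarize normally and the matrix no longer alkalinizes in response. The old movies would look identical either way. Checking a few flashes against TMRM won't help, since I would still overlook every drop without one.

So I need new recordings, with 4 nM TMRM and SypHer captured together every second at 37°C. I'll pick sudden, reversible dips from TMRM first. Only then will I open SypHer, check focus, and ask whether that spot brightened above noise within about a frame.

The figure needs two panels, showing dips per minute and the fraction of dips that flash, both per cell. Only a change in the first would suggest a role in triggering. I'll budget three sessions and 60–200 dips per line, then repeat with the carrier restored.

Other groups' findings are mixed, so I should verify that our controls flash on roughly 90% of dips or more. I also need healthy cells and usable signals from both probes in each line.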